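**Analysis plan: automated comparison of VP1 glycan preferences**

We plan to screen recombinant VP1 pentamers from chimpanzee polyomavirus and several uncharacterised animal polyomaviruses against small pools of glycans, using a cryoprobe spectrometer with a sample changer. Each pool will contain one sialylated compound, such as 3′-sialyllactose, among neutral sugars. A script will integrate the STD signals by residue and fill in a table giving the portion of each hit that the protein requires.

Every hit with signals confined to Neu5Ac will be retested beside Neu5Ac methyl glycoside and a linkage isomer before its table entry is made. The script must not treat a zero integral as a dispensable residue. For New Jersey polyomavirus VP1, galactose in 3′-sialyllactose yields no signal despite contributing nearly a third of the interface, and the glycoside is not detectably bound at 2 mM. Human polyomavirus 12 VP1 also yields Neu5Ac-only spectra but contacts only Neu5Ac, so the script would give two different sites the same label.

The chimpanzee protein conserves the New Jersey site and probably shares its requirement. For the uncharacterised proteins the question is open, and the following steps are our starting point.

1. **Acquisition.** Follow-up samples will contain 27 µM protein in D2O buffer and receive 2 s of saturation.
2. **Single sugar.** One sample will contain 2 mM 2-O-methyl-α-Neu5Ac. If it is blank, we will spike in the parent glycan and reacquire. The blank will count only if the parent then gives signals.
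3. **Linkage.** Another sample will contain the α2,3 and α2,6 isomers at 1 mM each, scored separately at the Neu5Ac equatorial H3 resonances. An isomer without signals will be queued again alone, since competition could mask it.
4. **Negatives.** These will be tabulated as not detected at the stated concentration, which leaves room for weaker binding.
5. **Scope.** A validated glycoside blank will be scored as "Neu5Ac insufficient under these conditions". We will name a larger fragment as minimal only with additional evidence, such as disaccharide binding supported by a complex structure.

A protein will be entered as "Neu5Ac sufficient" if it binds the glycoside alone, or if it binds both linkages and a structure shows contacts solely with Neu5Ac. All other entries will retain the adjacent sugar and its linkage.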